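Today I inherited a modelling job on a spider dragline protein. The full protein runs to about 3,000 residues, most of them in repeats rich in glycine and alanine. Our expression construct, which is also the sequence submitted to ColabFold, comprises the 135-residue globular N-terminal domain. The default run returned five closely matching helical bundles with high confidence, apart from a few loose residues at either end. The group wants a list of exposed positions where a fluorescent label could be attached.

Silk makes me think about the sequence search first. When a query includes long, low-complexity repeats, the default MMseqs2 alignment may cover only the globular part, and the repeats can come out as coil for lack of information. That is when it pays to rebuild the alignment with Jackhmmer.

But our query contains none of those repeats, and neither does the material we will label. It is a globular domain, and it has folded confidently. A few frayed terminal residues are normal. I see no reason to replace the search, so I can get on with choosing sites.

I will calculate solvent accessibility in all five models and retain positions that are consistently exposed and have high pLDDT. I will avoid conserved residues and side chains that hold the helices together. These domains can dimerise, so I will also exclude the likely interface by comparison with known structures. The group will get a short list, along with a request to confirm that the labelled protein still folds properly.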